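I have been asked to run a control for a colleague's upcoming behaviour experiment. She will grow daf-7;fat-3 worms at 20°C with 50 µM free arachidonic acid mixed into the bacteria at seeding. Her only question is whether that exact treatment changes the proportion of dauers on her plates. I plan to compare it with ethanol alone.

Do I need another reagent? I would if she were asking whether arachidonate can rescue these worms, since the free acid misses a rescue that methyl arachidonate produces under these conditions. But her question concerns the free acid itself, at this dose and by this route. An unchanged dauer fraction would be a valid answer, and ester plates would describe a treatment she will not use. I will run replicate free acid and matched ethanol plates, score them at 72 hours, and report the difference with its confidence interval.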